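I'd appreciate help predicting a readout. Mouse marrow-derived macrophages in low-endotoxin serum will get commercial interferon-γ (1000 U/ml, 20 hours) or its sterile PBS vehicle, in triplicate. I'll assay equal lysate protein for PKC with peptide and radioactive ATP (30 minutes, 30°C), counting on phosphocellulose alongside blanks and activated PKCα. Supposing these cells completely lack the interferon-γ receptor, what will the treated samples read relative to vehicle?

Interferon-γ signals by binding its receptor and engaging JAK1 and JAK2. Cells completely lacking that receptor have no established alternative route from the cytokine to PKC, so any reproducible increase would have to come from something else in the preparation.

If the experiment misled despite good controls, the likeliest unseen step would be a contaminant arriving with the cytokine. PBS would not contain it, and the blanks and activated PKCα test only the assay. Endotoxin is the obvious candidate because these macrophages retain TLR4. Roughly, however, 1000 U/ml corresponds to 100 ng/ml of protein. At typical commercial limits of 0.1 to 1 EU per microgram, that contributes at most about 0.01 to 0.1 EU/ml, or 1 to 10 pg/ml of endotoxin. Such traces are marginal even for sensitive macrophage responses, and are unlikely to raise bulk PKC activity at 20 hours, especially in cells that cannot be primed by interferon-γ. The low-endotoxin serum is shared by both groups.

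A flat result could also mislead if the 30-minute reaction exhausted its substrate and concealed a difference. That would require basal lysate activity to reach the assay ceiling, which is unlikely with ordinary substrate excess. Activated PKCα reading well above the lysates would show that there is room to detect an increase.

The treated samples should therefore read essentially the same as vehicle, with a blank-subtracted ratio of about 1. Both should sit above the blanks, because basal kinase activity persists without the receptor, and below an adequately dosed PKCα control. Only an unexpected, reproducible rise would justify pursuing contamination, for example by testing the stock for endotoxin.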